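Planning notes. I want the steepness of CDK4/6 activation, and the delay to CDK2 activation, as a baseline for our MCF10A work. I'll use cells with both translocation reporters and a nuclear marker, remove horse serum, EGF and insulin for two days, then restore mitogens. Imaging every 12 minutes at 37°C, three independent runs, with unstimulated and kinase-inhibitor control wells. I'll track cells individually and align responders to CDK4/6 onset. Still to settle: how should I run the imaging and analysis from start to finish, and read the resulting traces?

Image from about two hours before mitogen addition until 24 to 30 hours afterwards, using subconfluent cells, humidified 5% CO2, autofocus and low illumination. Subtract background, segment and track nuclei, and calculate each reporter's cytoplasmic-to-nuclear ratio using a perinuclear ring. Higher ratios mean higher activity.

Set onset thresholds from unstimulated wells, require several consecutive frames above threshold, and record the nonresponding fraction. Align responders, then extract each cell's CDK4/6 slope, rise time and delay to CDK2 onset. Summarise by run. Expect variable waiting times, a fairly sharp CDK4/6 rise, and a slower CDK2 rise over the following hours.

Alignment matters because averaging unsynchronised cells flattens a steep rise. The inhibitor wells establish the baselines and let me correct for CDK2's later contribution to the CDK4/6 reporter.

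Could the loss of p16 and p15 distort the timing? It may make these cells differ from others, but I want a baseline for MCF10A, and every later experiment will share that genotype. These are the right cells, so I'll proceed as planned.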